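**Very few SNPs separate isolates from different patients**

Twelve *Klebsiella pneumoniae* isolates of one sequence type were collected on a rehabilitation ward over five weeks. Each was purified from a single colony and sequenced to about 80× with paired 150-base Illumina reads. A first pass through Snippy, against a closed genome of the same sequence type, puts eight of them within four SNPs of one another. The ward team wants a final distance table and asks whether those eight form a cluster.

Build the core alignment from the existing Snippy calls and take the small distances at face value, subject to routine quality checks.

Distances can be falsely small when nanopore reads are called with Clair3's `--haploid_precise`, which drops true SNPs that it has labelled heterozygous. That situation needs candidates from a second caller. These are Illumina reads, and Snippy calls them with FreeBayes, so the step responsible was never run. The standard workflow applies.

1. Check each isolate's depth, aligned fraction and contamination report. One poorly covered sample can shrink the core genome for the whole set, so exclude or resequence any that fail.
2. Confirm that all twelve were called against the same reference with the same filters. A minimum depth of 10 and an allele fraction of 0.9 are conventional for these reads.
3. Run `snippy-core` with a mask for repeats and prophages. Masking repeats is appropriate because short reads cannot be placed reliably within long, near-identical copies.
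4. Clean the full alignment with `snippy-clean_full_aln` and pass it to Gubbins to remove recombination. Use the whole-genome alignment, since Gubbins needs the spacing between SNPs.
5. Extract the variable columns from the filtered output with `snp-sites -c`, and calculate pairwise distances with `snp-dists`.
6. Build a tree from those sites, accounting for the omitted constant sites. Leave poorly supported branches unresolved.
7. Compare the distances with the laboratory's cluster threshold, and set them beside admission dates and bed locations.

If the eight isolates remain within a few SNPs, report them as a cluster consistent with recent transmission or a shared source. State the reference, filters and size of the core genome. The distances alone cannot establish who infected whom.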